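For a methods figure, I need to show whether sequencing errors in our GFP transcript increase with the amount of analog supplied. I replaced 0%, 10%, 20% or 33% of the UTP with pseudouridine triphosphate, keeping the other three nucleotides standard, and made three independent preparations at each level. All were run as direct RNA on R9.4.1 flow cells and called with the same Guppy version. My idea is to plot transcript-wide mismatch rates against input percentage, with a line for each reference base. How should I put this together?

Your proposed plot suits the question. Trouble arises when such curves are used to discover which base is modified, because R9.4.1/Guppy errors can accumulate mostly at U even when the analog is a cytidine. That task calls for ranking individual sites against controls. You supplied pseudouridine as the only analog, so there is no identity to infer, and pooling is an appropriate way to display dose response.

1. Process all preparations with identical read filters and alignment settings. Record the fraction of reads that pass and align, since losing the most error-rich reads could flatten the curve.
2. Restrict the analysis to a stretch of the transcript that is well covered in every sample.
3. Within each preparation, add up matches and mismatches over all reference A positions, and repeat for C, G and U. Calculate each rate as mismatches / (matches + mismatches).
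4. Draw the four rates against input percentage. Show every preparation as a point and connect the means. Leave the 0% samples visible, because even unmodified RNA gives roughly one substitution per ten bases on this system.
5. Report the change from 0% at each level, with an interval based on the three preparations. Reads from a single preparation are not independent replicates of the transcription.
6. Plot insertion and deletion rates in a separate panel, as these can also grow with pseudouridine content.

Expect the U line to start highest and rise most. Smaller increases on the other lines would not imply additional modifications, since the pore senses several adjacent nucleotides together. The size of the response may depend on the sequence, so judge it against your own replicate scatter.

Label the horizontal axis as the percentage of UTP replaced in the reaction, because the incorporated fraction may differ. If the upward trend clearly exceeds the variation between preparations, the caption can say that mismatch rates increase with pseudouridine input.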